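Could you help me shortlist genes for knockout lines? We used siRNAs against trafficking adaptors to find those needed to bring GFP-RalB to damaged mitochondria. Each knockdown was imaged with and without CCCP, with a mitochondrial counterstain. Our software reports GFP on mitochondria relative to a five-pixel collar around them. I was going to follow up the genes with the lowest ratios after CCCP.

Before ranking anything, plot intensity along lines crossing mitochondria to see whether RalB peaks on them or next to them. Do this with and without CCCP, in controls and knockdowns. CCCP tends to put Ral in adjacent puncta, right in your collar. Successful recruitment can then lower the ratio, while a knockdown that blocks it scores higher. Your shortlist could be backwards, and switching to overlap could still miss the hits.

If the peaks are offset, rescore every well:

1. Median-filter, top-hat-filter and threshold each channel.
2. In a sliding square, count mitochondrial pixels (m), RalB pixels (p) and their union (u).
3. Calculate min(m/p, p/m) × (m + p)/(2u), averaging only squares that contain both signals.
4. Rank genes by how much their knockdown shrinks the CCCP-induced rise relative to nontargeting siRNA.

Settle the square's size on separate control images first. This score has had little testing and responds to mask area and mitochondrial clustering, which knockdowns may alter. Before making lines, verify each candidate by comparing puncta-to-mitochondrion distances with those of puncta placed randomly in the same region.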